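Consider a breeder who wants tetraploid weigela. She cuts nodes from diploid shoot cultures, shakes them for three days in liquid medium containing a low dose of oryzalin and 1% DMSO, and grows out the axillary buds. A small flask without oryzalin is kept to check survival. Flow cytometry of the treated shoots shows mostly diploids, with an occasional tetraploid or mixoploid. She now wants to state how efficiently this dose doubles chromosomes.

Dividing tetraploids by treated nodes gives the yield of the whole procedure, which may overstate what oryzalin did. Shaking in liquid with solvent can itself give tetraploids and mixoploids, even from the axillary buds of diploid plants. A yield of a few percent could be entirely background. Evidence on how widely this happens is thin, so it must be measured for each genotype.

The breeder should repeat the treatment alongside a drug-free control with the same solvent, shaking, duration and subculturing, and **measure the control's ploidy as well as its survival**. The groups should be equally large. Finding no polyploids in n shoots gives a 95% upper limit near 3/n, so excluding a 5% background takes about 60 shoots.

She should screen one shoot per surviving node, count each ploidy class separately, and check untreated stock for existing mixoploidy. The drug's effect is treated tetraploid yield minus control yield, reported with a confidence interval and Fisher's exact test. Until then, she can say that polyploids were recovered, but oryzalin's contribution is unknown.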